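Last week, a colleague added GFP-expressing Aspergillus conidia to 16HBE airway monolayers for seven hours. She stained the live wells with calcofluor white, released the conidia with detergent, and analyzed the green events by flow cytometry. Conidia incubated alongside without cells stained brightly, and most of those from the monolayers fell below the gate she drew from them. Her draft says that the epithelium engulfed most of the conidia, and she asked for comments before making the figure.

**Review**

The data show reduced staining, which does not establish engulfment. Epithelial cells can suppress conidia that remain on their surface, and those conidia may bind little calcofluor. Stalled germination is the likely, though unproven, reason. Her bright control never encountered epithelium, so neither its gate nor a correction based on it can resolve this. The overestimate could be severalfold, although its size with her cells and isolate needs checking.

She should repeat the experiment with location as the readout. GFP can locate the conidia if all remain visible; otherwise, she should stain them beforehand. Keeping serum constant, she should fix the cocultures, apply wheat germ agglutinin in a contrasting color (5 µg/mL, 30 minutes), and record confocal z-stacks from top to bottom. Single planes would make perched conidia appear internal.

Only conidia wholly within the membrane outline in orthogonal views count as engulfed. She should classify 100–200 per well, in triplicate wells across three independent experiments, and report 100 × internal / (internal + surface-bound) as a percentage of cell-associated conidia.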